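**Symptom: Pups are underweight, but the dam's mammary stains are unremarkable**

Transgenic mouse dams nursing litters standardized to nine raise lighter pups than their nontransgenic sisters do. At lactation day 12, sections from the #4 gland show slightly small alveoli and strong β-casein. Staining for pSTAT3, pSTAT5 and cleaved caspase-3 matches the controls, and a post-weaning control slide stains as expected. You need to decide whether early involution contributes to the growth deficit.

A mammary section reports on one gland, whereas pup weight depends on five pairs that can regress independently. Thoracic #3 may be far into involution despite normal markers in #4, and β-casein staining does not measure milk delivered.

**Action:** Record the present result as "not detected in #4". In further dams, photograph all pairs, then weigh and process #3 and #4 separately, along with any abnormal gland and its control. Retain shrunken glands. Fix one side and freeze the other consistently. Score alveolar abundance, nuclei per area and all four markers at both positions, comparing genotypes within position with dams as replicates.

**If #3 shows alveolar loss, higher pSTAT3, more cell death and lower pSTAT5:** Diagnose involution there. Check whether its teats were abandoned, and examine virgin and late-pregnant #3 for a developmental defect.

**If both positions are normal:** Investigate ejection, milk composition and nursing behavior.

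**Caution:** This mismatch has been little studied, so use your own paired glands to establish which position, if either, is affected.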